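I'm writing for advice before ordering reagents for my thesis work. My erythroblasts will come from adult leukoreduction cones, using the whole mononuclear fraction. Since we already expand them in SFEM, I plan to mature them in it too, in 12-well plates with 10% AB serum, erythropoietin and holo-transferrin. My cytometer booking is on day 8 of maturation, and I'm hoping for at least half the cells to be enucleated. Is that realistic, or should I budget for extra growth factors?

Put the money toward human plasma-like medium (HPLM). In SFEM, expect only about a quarter of these cells to be enucleated on day 8, even with your serum. In HPLM, expect over half, with more cells overall. Buying extra growth factors would leave that difference between bases unaddressed.

Supplement HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. You need neither insulin nor heparin. Replace the medium on days 3 and 6, keeping the serum and transferrin. Erythropoietin can go after the first three days.

For your first cone, put half the erythroblasts in SFEM with identical supplements, density and feeding. At your booking, score CD235a-positive, DRAQ5-negative cells and check them on cytospins. Multiply that fraction by the cell count, omitting extruded nuclei under 7 µm, to compare yields.

HPLM may raise final enucleation or merely reach it sooner, but either serves a day 8 harvest. If both arms do badly, look at the cells and supplements. If HPLM yields more, confirm with further cones and use it for the thesis.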